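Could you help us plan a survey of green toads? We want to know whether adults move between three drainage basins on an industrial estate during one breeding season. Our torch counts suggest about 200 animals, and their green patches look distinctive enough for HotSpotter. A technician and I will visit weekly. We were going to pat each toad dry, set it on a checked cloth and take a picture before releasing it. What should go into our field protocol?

The main change I would make is to take the pictures through water while your technician positions the legs. Warts and muscles throw shadows even on dry, shaded skin, and HotSpotter may match those in place of the patches. Water suppresses both shadows and glare. Holding the legs reveals pattern that a crouching toad hides and a swimming toad displays inconsistently.

1. Wash off soil in a separate bath.
2. Swap the cloth, which could itself attract matches, for an unpatterned tray of clean, amphibian-safe water. Renew the water whenever it gets dirty or bubbly.
3. Have the technician grasp the ankles, leaving the markings uncovered, and briefly dip the whole toad, back uppermost. The legs should trail gently behind, untwisted and a little flexed.
4. Screen off direct light, disable the flash and shoot from directly overhead when the ripples settle.
5. Give HotSpotter the entire animal, always facing the same way.

This approach has only been tested indoors, on one frog population, so check it on your toads. Search for independently confirmed recaptures in a database of realistic size, and see what proportion miss first place, the top ten and the top twenty. Set your manual review accordingly.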